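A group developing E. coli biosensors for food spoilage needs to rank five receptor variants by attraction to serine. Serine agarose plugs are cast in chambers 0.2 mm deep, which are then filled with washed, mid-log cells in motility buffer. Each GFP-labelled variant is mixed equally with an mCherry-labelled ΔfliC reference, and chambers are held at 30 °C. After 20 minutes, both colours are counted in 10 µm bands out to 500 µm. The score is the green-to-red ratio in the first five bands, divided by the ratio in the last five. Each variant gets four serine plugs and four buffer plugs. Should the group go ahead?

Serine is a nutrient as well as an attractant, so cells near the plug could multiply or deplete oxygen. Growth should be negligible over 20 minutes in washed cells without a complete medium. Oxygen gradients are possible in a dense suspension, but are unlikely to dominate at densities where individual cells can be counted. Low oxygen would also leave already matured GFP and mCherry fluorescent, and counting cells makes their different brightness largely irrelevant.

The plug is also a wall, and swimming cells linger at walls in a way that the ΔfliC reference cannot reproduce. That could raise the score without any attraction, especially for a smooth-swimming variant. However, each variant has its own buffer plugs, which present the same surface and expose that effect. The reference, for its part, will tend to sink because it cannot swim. It will also stay roughly wherever filling leaves it, diffusing only about 20 µm during the assay. A reference is useful only where it is present, so the thing to establish is whether filling puts red cells in the first five bands.

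The answer comes from limited experimental evidence and could not be predicted from the protocol: non-swimmers tend to be nearly missing next to a precast plug. One untested explanation is that the incoming suspension fails to displace the liquid around the gel. Swimmers cross such a gap in seconds, so even an unresponsive variant could earn a huge score. Buffer scores would suffer too, and dividing one unstable ratio by another would not restore the ranking. A red-only profile at a buffer plug, measured from the gel edge itself, would show how wide the gap is here.

The group should change the score to use green cells alone, scaling each profile to its far plateau and ranking variants by how much their serine profiles exceed their buffer profiles.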